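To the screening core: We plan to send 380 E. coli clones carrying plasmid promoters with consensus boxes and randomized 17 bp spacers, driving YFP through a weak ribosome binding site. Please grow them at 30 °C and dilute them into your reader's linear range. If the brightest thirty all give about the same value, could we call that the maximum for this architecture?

Reply: A plateau usually suggests detector saturation, but your dilutions take care of that. Our concern is that you would infer that something doesn't exist from a collection that has already been through a recovery step. Such steps can consistently miss particular sequences. In single-cell RNA assays, for instance, one probe can barely register a transcript that another shows to be abundant, possibly because they bind differently.

Your recovery step is growth into a colony. If the strongest promoters prevent it, your plateau marks what cells tolerate and understates what promoters can do.

Libraries this close to optimal can lose most variants, with survivors enriched for motifs that lower transcription. Weak translation is no guarantee, probably because the harm comes from transcription or the RNA itself. Please prepare replicate assemblies of your library, a 15 bp spacer library and a promoterless one, using matched DNA and cells. Count colonies, and we will sequence about 48 from each. A yield deficit beyond replicate variation, or motif enrichment over the promoterless set, would point to selection. Meanwhile, call your plateau the strongest output recoverable in this construct.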